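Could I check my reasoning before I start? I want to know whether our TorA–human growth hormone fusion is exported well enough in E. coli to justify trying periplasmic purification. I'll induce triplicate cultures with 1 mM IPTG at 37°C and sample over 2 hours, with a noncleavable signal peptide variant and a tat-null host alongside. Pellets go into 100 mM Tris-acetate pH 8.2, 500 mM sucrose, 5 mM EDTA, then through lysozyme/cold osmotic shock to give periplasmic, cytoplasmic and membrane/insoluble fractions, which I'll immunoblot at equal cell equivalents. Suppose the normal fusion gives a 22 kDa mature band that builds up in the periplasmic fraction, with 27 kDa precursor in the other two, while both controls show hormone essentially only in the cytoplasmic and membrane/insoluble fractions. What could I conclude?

You could conclude that the fusion is exported by Tat and processed to mature-sized hormone, and that a trial periplasmic purification is justified.

The first thing I'd ask of any fractionation is whether the lysozyme and shock broke some cells open, putting unexported hormone into the periplasmic fraction. But think about what that would look like here. Ruptured cells would spill soluble 27 kDa precursor, whereas your periplasmic band is the 22 kDa form. The tat-null host also contains hormone and goes through the same treatment, so appreciable lysis should put a signal in its periplasmic fraction too. If anything, tat mutants have weaker envelopes and should leak more readily. Likewise, membrane fragments carried over would bring the noncleavable variant with them. Both controls are essentially clean, so breakage is too slight to explain your band.

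Could the 22 kDa species just be precursor clipped by a cytoplasmic protease? It would still have to reach the periplasmic fraction, and do so only when Tat works and the cleavage site is intact. Translocation followed by signal peptidase cleavage explains all of that, as well as the accumulation over time.

The precursor left in the other fractions means export is incomplete, which is unsurprising with 1 mM IPTG at 37°C because Tat is easily saturated. What matters for purification is how much mature protein you can recover. Since you're loading equal cell equivalents, unsaturated blots will give you the approximate exported share, and a few lanes of known amounts of hGH will turn that into a rough yield per litre.

I'd run it as planned, then purify from the shock fraction at the time point with the most mature hormone. That material will let you check the exact N-terminus, the two disulfides and activity.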